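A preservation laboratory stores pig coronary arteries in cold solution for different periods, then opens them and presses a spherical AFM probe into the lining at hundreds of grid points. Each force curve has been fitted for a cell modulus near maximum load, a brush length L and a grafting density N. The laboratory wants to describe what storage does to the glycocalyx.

Averaging every length could show thinning where the surviving coat is unchanged. To see why, follow the fit.

The cell is assumed to obey F = (16/9)E√R δ^(3/2), for probe radius R and indentation δ. Force unexplained by the deep fit is attributed to a brush. A bare cell that stiffens with depth gives a high E, leaving its softer initial response to masquerade as a short brush.

If a fraction f of sites is covered, it follows that

mean log L = f × (covered mean log L) + (1 − f) × (bare mean log L).

Lowering f thus lowers the pooled length. Medians slide too.

Because the artifact pairs shortness with stiffness, both variables help separate the terms. Fit a two-component Gaussian mixture to (log E, log L), using many random starts, and assign each curve to its likelier component. For each artery, report f as the long, soft component's share, and give that component's geometric mean length. Discard the other component's L and N.

This approach is not established for pig tissue. Confirm that two clusters exist, that labels form patches and that partial hyaluronidase digestion changes membership while the centers stay similar.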